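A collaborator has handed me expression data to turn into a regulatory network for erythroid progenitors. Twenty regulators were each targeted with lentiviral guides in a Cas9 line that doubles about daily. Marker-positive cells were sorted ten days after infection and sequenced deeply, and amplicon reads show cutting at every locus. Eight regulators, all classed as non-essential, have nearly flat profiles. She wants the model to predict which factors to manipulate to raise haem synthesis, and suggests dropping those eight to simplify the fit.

The model will read every flat profile as an absence of edges, and day 10 cannot support that. In a growing edited pool, a large response can show at days 3–5 and be lost by about day 7. Cells retaining function may displace the nulls, or the nulls may adapt. Deep sequencing cannot recover a response that has ended, and a non-essential label is no protection.

Sorting only tells me that a cell carries a guide. With a null fraction f and a true fold change r, I observe roughly 1 − f + fr. A fourfold reduction looks like a 30% drop at f = 0.4, and less than 8% at f = 0.1.

So earlier data come before the fit. My request to her is as follows.

1. We pilot several flat regulators and one responsive one on days 2, 3, 4, 5 and 7, each with its own controls. Support for fading is narrow and other labs' experience is mixed, so this tests whether it happens here.
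2. At each harvest we measure frameshifts or protein loss, and the marker-positive fraction relative to a parallel culture lacking Cas9. Fading with declining frameshifts suggests selection, while fading with continued protein loss suggests compensation.
3. We repeat the panel at the earliest reproducible time, before dropout. Failing a pilot, we take day 4, or day 2 for essential regulators. Long-lived proteins may need longer.
4. We use three separate guides per factor, eight replicates of a few hundred sorted cells, and both non-targeting and safe-locus cutting controls. I call changes at FDR below 0.1 and absolute log2 fold change above 0.2.
5. I accept edges where fold changes agree across guides, adjacent days and an independent infection, remembering that early edges can still be indirect.

Meanwhile, the eight stay in the model with their outgoing edges recorded as unknown.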